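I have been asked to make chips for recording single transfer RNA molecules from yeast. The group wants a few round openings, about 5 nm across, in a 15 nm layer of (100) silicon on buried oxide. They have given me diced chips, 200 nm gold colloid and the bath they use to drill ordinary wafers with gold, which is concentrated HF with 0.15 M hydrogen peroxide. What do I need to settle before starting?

The peroxide has to come down first. Their bath passes the wafer rule, [HF]/([HF] + [H2O2]) above 0.7, but my gold will have oxide just beneath it. With so much oxidant, probably because it cannot go down, it can wander sideways and cut slits under 10 nm wide and up to micrometers long. Those would be useless for RNA sensing.

I will mix fresh water, 49% HF and 30% peroxide at 160:320:1 by volume, keeping HF near 19 M with only 20 mM peroxide. After protecting any backside oxide, I will etch for about a minute under a 10–20 µL drop. Even a small skin exposure can kill, so full HF precautions apply.

The colloid can stay. Its diameter far exceeds 1.1 times the film thickness, so it should detach and leave 4–5 nm pores.

The evidence for this peroxide level is only qualitative, so one chip goes first. I will search wide SEM fields for slits, look for circular oxide undercuts and size the pores by TEM. If I find slits, I will halve the peroxide without changing the HF.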